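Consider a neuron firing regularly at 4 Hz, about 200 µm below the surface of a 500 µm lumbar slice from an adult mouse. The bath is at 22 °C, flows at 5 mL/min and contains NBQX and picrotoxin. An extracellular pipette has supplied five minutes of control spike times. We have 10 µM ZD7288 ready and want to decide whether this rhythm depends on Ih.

The natural first move is to apply the drug for 15 minutes and compare rates. To see why that falls short, follow the steps between bath and spike.

The chamber exchanges quickly, but the drug must then penetrate tissue and act on channels. The remaining current is I(t) = I(baseline) × [1 − B(t)], where B is fractional block. Firing depends on this remainder, and a fraction may sustain the rhythm. An unchanged rate can therefore mean either that Ih is unnecessary or that enough remains. Only when B approaches 1 can we separate the two.

Rearranging gives the quantity to measure: B(t) = 1 − I(t)/I(baseline). Voltage-clamp cells at matching depth, temperature and flow, step from −60 to −130 mV for 1.5 seconds, and subtract instantaneous from steady-state current. Choose the exposure where B plateaus near 1.

Here that can take 70–90 minutes. Lacking your own curve, apply ZD7288 for 90 minutes and count spikes over minutes 85–90. This default has little data behind it, so the curve is worth obtaining.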